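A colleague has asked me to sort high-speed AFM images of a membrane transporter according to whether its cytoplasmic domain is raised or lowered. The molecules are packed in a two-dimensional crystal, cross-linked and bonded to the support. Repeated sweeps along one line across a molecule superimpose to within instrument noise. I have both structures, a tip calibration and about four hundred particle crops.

The repeated sweeps superimpose, which tells me these molecules stay put while the tip passes. That fits a cross-linked lattice bonded to its support.

I would worry about static templates if a tethered or loosely adsorbed particle shifted between lines. Its uneven boundary could then dominate the score and select the wrong conformation, and I would train a classifier and denoiser on scans simulated with linewise jitter. Here each crop represents a single pose, so ordinary template matching is appropriate.

I'll render both structures at the experimental pixel size using the calibrated tip. After leveling the crops, I'll search over translation, in-plane rotation and the small range of tilts that the membrane allows. Each particle gets the state with the highest correlation, and I'll mark near ties as unresolved.

To check that the two states are distinguishable, I'll run the same search on simulated images with our noise level. I'll also look at the real residuals around the cytoplasmic domain, in case neither structure fits. Then I can send my colleague the assignments.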